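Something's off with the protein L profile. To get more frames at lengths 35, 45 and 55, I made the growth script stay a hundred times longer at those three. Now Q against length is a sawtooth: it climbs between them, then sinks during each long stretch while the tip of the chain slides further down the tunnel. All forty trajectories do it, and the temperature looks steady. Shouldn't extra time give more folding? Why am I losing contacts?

You're most likely growing the chain faster than it can diffuse down the tunnel. New beads pile up near the synthesis site, and that compression creates contacts that count toward Q. During a long pause, the chain extends down the tunnel and loses them. The low values are therefore closer to equilibrium, and they make sense: the tunnel holds roughly 30 residues, and protein L needs its C-terminal hairpin to fold stably.

For the next attempt:

1. Confirm it with your existing frames. The lost contacts should lie inside the tunnel, and both Q and the number of beads in the tunnel should fall as the tip advances. Restarting length 40 or 50 with a long hold should give the same decay. If it doesn't, check whether the script changes restraints or other settings at your three special lengths.

2. Measure how long Q and tip position take to relax, and dwell at least five times the slower relaxation time at every length. If they're still drifting at the end of your holds, extend those first.

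3. Check that each new bead is placed toward the exit, the previous bead's tether is released and clashes are minimized away.

4. Discard the transient at each length, then try a tenfold longer dwell to check that the profile stays put within the uncertainty across trajectories.

If that's too expensive and you only need equilibrium Q, run long simulations in parallel at every fifth length. For kinetics, use one consistently scaled codon schedule, slow enough that the chain can move outward even at the fastest codons. To get extra frames without changing that schedule, save more often or, for independent samples, add trajectories.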